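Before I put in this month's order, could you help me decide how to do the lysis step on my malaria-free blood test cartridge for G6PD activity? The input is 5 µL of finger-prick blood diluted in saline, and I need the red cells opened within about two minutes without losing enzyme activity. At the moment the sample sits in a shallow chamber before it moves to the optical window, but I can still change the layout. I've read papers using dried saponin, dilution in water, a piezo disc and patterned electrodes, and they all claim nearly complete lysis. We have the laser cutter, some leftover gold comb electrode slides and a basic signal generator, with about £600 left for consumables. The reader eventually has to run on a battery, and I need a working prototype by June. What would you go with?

I'd go with dried saponin. It needs no power, is cheap, and is already used in G6PD assays, so it is your safest route to June.

Aim for about 0.2% w/v after mixing. For 100 µL of diluted blood, that means drying 10 µL of 2% saponin in the chamber, with a few percent trehalose to help it redissolve. Spread it thinly and store the cartridges with desiccant. Mixing is the likely snag in a shallow chamber, so push the sample back and forth a few times, gently enough to avoid foam.

Try 0.05, 0.1, 0.2 and 0.5% in tubes first, since batches vary. At two minutes, compare supernatant haemoglobin and G6PD activity with a freeze-thawed sample, and take twice the lowest concentration that lyses fully, provided activity holds.

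Water is the best fallback if you can replace the saline, as a 1:20 or greater dilution lyses cells quickly. Electrodes and piezos earn their place when additives are unacceptable, but here they add heat and electronics. Your comb slides would probably need steady flow too, since in saline near 1 MHz, stationary cells can be pushed onto the weak-field finger centres and survive.

Order saponin from a single lot, trehalose, NADP, glucose-6-phosphate, and normal and deficient G6PD controls, which will probably cost the most. Get UV-transparent window film too if you read at 340 nm, because many acrylics absorb there. Plan to measure haemoglobin and temperature in the reader, since you need both to interpret the rate.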